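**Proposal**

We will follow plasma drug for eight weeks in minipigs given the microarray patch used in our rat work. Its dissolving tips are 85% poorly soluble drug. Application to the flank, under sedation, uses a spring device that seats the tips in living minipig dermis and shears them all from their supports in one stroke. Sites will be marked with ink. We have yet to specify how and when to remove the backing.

**Review**

Most readers will worry about penetrating thick skin, but the device already seats tips in this species' dermis.

The other temptation is to distrust any timetable carried over from rats, since a deadline suited to fast cases turns slow successes into apparent failures. Toxoplasma parasites that survive a drug but grow slowly are counted as dead for just that reason. With ordinary patches, drug-rich tips can need days to dissolve free in minipigs, and early removal can pull out most of the dose.

That loss requires tips that are still joined to the backing. Yours are severed at application, so however slowly they hydrate, lifting the backing cannot withdraw them. Remove it after application as you would in rats, dress the site and begin sampling. There is no need for groups with extended wear.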